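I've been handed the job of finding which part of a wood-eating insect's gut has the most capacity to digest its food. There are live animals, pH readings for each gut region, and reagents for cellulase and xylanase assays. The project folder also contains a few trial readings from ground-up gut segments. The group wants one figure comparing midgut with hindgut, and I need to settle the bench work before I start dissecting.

What I need to count is enzyme that can touch wood. In the midgut, the wood is wrapped in peritrophic membrane, and the wall's enzymes probably just finish off soluble fragments. The wall could hold as much as four fifths of midgut activity, whereas hindgut activity is mostly luminal. That is enough to flip my figure, and no choice of denominator would rescue the trial readings. I have to separate contents from tissue before anything is ground.

I'll weigh the animals, using two per replicate if material is short, and cut out the midgut, anterior hindgut and posterior hindgut. Each gets a dish with about 100 µL of cold buffer matching its luminal pH. I'll cut lengthwise, through the peritrophic membrane too, and rinse gently. Scraping would put wall enzymes straight back into my sample.

The liquid and every wood particle go in one tube, and the wall goes in another. Then I'll sonicate, spin at 20,000 × g for 10 minutes at 4°C, and keep the supernatants. I can't discard the pellets, since wood may carry about half a compartment's luminal activity. I'll wash them with protease inhibitor solution, give them 10 minutes on ice in mild lysis detergent, and spin again. Both extracts get assayed at the region's pH with matched blanks.

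For each, I'll take µmol reducing sugar per minute, multiply by extract volume over assayed volume, and divide by pooled body mass. After adding the extracts and then the hindgut parts, I'll plot luminal totals paired by replicate, with walls and single compartments alongside.

Spare intact segments will reveal losses if they exceed lumen plus wall. Evidence for a flipped ranking is slim, and some insects keep midgut cellulase mainly in the lumen, so I'll check my own luminal shares. If they match across regions, whole segments will do in future. My caption must say capacity, since I'm measuring neither actual digestion nor lignin breakdown.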